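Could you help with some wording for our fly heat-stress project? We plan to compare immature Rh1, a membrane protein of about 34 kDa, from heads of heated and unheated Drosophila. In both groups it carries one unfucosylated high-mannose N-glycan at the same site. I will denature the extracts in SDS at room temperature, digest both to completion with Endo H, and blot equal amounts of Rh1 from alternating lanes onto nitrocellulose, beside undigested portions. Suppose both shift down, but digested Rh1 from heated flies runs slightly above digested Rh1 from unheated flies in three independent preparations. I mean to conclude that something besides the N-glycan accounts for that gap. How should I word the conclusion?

The inference depends on what Endo H leaves behind. It cuts between the two core GlcNAc residues, so a high-mannose chain is reduced to one GlcNAc on the asparagine. Heat stress could change mannose trimming, but those differences leave with the released chain. Core fucose would remain, but your glycans have none. With one glycan at the same site, both groups end up with an identical stub.

Incomplete digestion could leave the heated sample running higher. However, you are digesting to completion, and the undigested portions show that both samples shift. At a single site, partial cleavage would also give a residual band at the original position, which is distinguishable from a slight displacement of the digested band.

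A small gap could come from uneven migration or loading, but alternating lanes would expose a tilted or smiling gel, and equal amounts of Rh1 keep band thickness from mimicking a shift. Three independent preparations make a handling accident unlikely. Transfer to nitrocellulose could affect intensity, but has no plausible way of displacing every other lane.

Room-temperature denaturation is sensible because opsins aggregate when boiled. A membrane protein can retain some structure or bind SDS differently under these conditions, so slower migration need not mean added mass. That would still be a difference besides the attached glycan, which is all you are claiming.

Your conclusion is sound, and I would state it confidently: "After complete Endo H digestion, immature Rh1 from heated flies migrated slightly more slowly than Rh1 from unheated flies in three independent preparations. Because digestion leaves the same single GlcNAc in both groups, this mobility difference is attributable to a feature other than the N-glycan."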